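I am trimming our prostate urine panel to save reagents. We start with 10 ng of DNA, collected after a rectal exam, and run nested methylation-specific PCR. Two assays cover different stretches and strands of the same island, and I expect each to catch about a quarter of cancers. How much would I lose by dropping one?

You could lose about a third of that island's detections. Even after an exam, tumor fragments are so few that the assays often find different men, and nesting cannot amplify absent templates.

Calculate the pair's independent yield, 1 − 0.75 × 0.75 ≈ 44%, then discount modestly for shared shedding: 25 + 0.7 × (44 − 25) ≈ 38%, against 25% alone. Repeat this for controls, since false positives also add up. The 0.7 is tentative, so compare both assays on real case and control urines before cutting either.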